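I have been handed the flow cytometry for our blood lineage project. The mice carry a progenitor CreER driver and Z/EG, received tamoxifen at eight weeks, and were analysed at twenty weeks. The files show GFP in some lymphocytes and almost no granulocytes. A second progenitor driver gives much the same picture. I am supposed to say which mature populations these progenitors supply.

A GFP-positive event arises when the reporter recombined in a cell or its ancestor and still makes enough protein to cross my gate. A negative event could reflect failure at any of those points. Our drivers share Z/EG, so their agreement cannot exclude its blind spots.

Microscopy has the same problem. CAG-CAT-EGFP can leave postnatal olfactory receptor neurons blank among labelled neighbours with both P0-Cre and Wnt1-Cre, yet P0-Cre with ROSA26-lacZ picks out some of them. Not every laboratory sees the same pattern, and it does not condemn all CAG reporters, so I need to test ours.

1. I will first cross our drivers to ROSA26-YFP, keeping the dosing and ages unchanged. Changing both locus and promoter matters most.
2. I will cross each reporter to a germline Cre. At twenty weeks, I will divide labelled cells by marker-positive cells for each population. Wherever that falls well short of 100%, a negative is uninformative.
3. I will test adult recombination separately, inducing a broadly active CreER at eight weeks. Z/EG can perform well with early Cre and poorly with later Cre, so passing the germline control is insufficient.
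4. I will check detection by antibody staining for both reporters, gating against identically processed Cre-negative cells.
5. I will collect enough events to catch rare descendants and report fractions by mouse, population and reporter, flagging labelled progenitors whose expected progeny are dark.
6. If the reporters disagree, I will sort dark granulocytes for genomic PCR. A recombined allele means expression or detection failed. An intact allele cannot exclude Cre exposure, because Z/EG can stay unrecombined, with a methylated promoter, in blood cells that have seen Cre.
7. I will confirm positives with both drivers on the validated reporter and check whether mature cells express CreER themselves.

I will call granulocytes negative only with a reporter that passes steps 2 and 3.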